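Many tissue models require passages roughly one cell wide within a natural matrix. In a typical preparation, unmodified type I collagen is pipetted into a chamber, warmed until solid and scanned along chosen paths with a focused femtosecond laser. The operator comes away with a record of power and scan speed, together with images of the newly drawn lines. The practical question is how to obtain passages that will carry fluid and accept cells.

The lines in such images arise when laser-generated bubbles push the collagen apart. Gas can remain for tens of seconds to two hours, so an early picture says little about the final lumen. In freshly set gel, the channel generally closes with the bubble, probably because the network is still weak.

The remedy is to age the gel before writing. Cast onto surfaces treated with aminosilane followed by glutaraldehyde, set the collagen, and store it hydrated for about 24 hours. Using gel of that age, adjust power or scan speed at every working depth to give lumens near 8 µm. Write the pattern, let all gas disappear, and inspect cross-sections by confocal reflectance. Confirm flow with roughly 0.5 µm fluorescent beads before seeding. Closed channels call for a check of gel age before any increase in pressure.

This guidance has only qualitative backing, in 4 mg/ml rat-tail collagen. For another preparation or a shorter delay, write identical channels at several ages and adopt the earliest that reliably remains perfusable.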